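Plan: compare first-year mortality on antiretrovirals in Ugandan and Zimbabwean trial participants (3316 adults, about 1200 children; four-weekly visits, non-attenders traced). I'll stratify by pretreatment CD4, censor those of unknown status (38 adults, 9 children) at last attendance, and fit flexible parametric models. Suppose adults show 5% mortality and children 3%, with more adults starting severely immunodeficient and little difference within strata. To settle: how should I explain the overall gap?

Let's put the counts on the board: 5% of 3316 is about 166 adult deaths, and 3% of 1200 is about 36 child deaths. Then we can ask what each handling step does to that gap.

Censoring looks harmless, but it treats those who vanish as having the same prospects as those who stay, when they may be the sickest. With tracing, though, we're missing only 1.1% of adults and 0.75% of children. If all nine children died and none of the 38 adults did, we'd have about 3.75% against 5%. In the opposite extreme, we'd have 3% against 6.1%. The gap survives both, and realistic losses would move it much less. A few extra deaths could shift a small stratum, but they would have to fall very selectively to manufacture agreement across strata.

Stratifying also does more than sort people, because it assumes that a CD4 category means something similar in each group. Young children normally have much higher counts, so we should classify them by CD4 percentage and make direct count comparisons in older children. That is a matter of setting up the strata properly. The flexible model smooths the early peak in deaths, but with follow-up this complete, its one-year estimates should sit close to the observed proportions.

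So we explain the gap mainly by pretreatment immunodeficiency: more adults started with very low CD4 values, where mortality is highest, while adults and children starting at comparable levels fared similarly. We can show this by standardising both groups to one CD4 distribution, where the gap should largely close. We should give the interval, since about 36 child deaths cannot exclude modest differences within strata. The practical message is to diagnose and start treatment earlier at every age.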